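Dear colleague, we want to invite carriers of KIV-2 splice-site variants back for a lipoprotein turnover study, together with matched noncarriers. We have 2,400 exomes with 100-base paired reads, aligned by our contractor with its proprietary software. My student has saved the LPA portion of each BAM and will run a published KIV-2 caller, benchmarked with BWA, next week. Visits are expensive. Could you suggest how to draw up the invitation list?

Build the list from freshly mapped complete exomes. The saved portions reflect the contractor's read placement, and the caller's realignment cannot restore excluded reads or recognize those borrowed from neighboring kringles. You could invite false carriers and enroll real ones as controls.

Request the original FASTQs, or regenerate pairs from the full, name-grouped BAMs. Align them genome-wide with the benchmark's BWA version, options, and reference, then extract, call, and select participants. Published accuracy rests on limited testing and may not transfer, so confirm a subset with repeat-specific amplicons before booking visits.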